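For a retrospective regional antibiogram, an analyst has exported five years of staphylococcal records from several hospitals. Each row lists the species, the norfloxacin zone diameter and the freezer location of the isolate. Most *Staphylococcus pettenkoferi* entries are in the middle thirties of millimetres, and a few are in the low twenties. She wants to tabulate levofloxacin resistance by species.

The obvious move is to count everything reaching 17 mm as nonresistant. But resistance subtracts from a species' starting diameter. *S. pettenkoferi* begins around 36 mm, so losing 12 mm leaves 24 mm, and a resistant isolate passes.

It follows that distance below the species' norm matters too. Retrieve isolates that passed at under roughly 30 mm, measure their levofloxacin minimum inhibitory concentrations, and count values above 1 mg/L as resistant. Mark unrecoverable ones "not determined". The trigger is unvalidated, so check it against measurements on isolates with larger zones too.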